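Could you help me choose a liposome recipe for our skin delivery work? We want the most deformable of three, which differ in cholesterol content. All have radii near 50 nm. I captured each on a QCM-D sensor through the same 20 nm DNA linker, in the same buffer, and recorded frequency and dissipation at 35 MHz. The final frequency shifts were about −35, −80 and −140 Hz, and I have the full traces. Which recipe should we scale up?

Most people would first rank the recipes by ΔD/|Δf|, at the endpoint or extrapolated to zero binding. That could select the wrong one. For tethered liposomes, |Δf| follows coverage while ΔD grows roughly as coverage^0.85, so the ratio keeps climbing as coverage falls and offers no reachable limit. Your weakest binder would look about 20% more dissipative than your strongest even if the liposomes were identical.

Base the decision on the prefactor a in ΔD = a|Δf|^0.85.

1. Zero both signals just before liposome binding.
2. Take the binding phase above noise and drift, and bin it so the plateau does not dominate.
3. Confirm that log ΔD against log |Δf| gives parallel lines with slopes near 0.85. If the slopes differ, compare ΔD at one shared shift, such as 25 Hz.
4. Otherwise, calculate a = exp[mean(ln ΔD − 0.85 ln |Δf|)], and check that it holds using only shifts below 35 Hz.

With size, linker and buffer matched, the largest a marks your best candidate for softness, provided its lead exceeds replicate scatter. The index is empirical, so confirm deformability independently before scaling up.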